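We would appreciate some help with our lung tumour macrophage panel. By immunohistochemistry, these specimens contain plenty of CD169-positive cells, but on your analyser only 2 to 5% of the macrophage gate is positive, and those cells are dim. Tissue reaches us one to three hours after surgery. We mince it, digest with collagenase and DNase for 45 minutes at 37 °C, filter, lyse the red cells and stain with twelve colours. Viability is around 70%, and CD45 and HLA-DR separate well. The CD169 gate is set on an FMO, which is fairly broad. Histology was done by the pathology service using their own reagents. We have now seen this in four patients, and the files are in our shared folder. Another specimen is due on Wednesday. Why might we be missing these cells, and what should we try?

My first suspicion is that macrophage autofluorescence and spillover spread are burying the signal, given your broad FMO. Lung macrophages are very autofluorescent, and bright markers such as CD45 and HLA-DR can separate well regardless. Put titrated CD169 on a bright, red-excited dye such as APC or Alexa Fluor 647, and use Fc block.

Next, the positive cells may be lost in preparation or gating. Large macrophages die, stick or remain in undigested tissue, and their autofluorescence can put them in the dead or dump gate. Before Wednesday, backgate your files, checking high scatter events and those excluded as dead or doublets. For the next preparation, use a 100 µm strainer, polypropylene tubes and cold buffer with 2 mM EDTA after digestion.

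Third, proteases in the collagenase may be damaging the epitope, which calls for a purified enzyme or a 20 to 30 minute digest. Finally, histology may be counting something different. Ask pathology which clone they used and whether the positive cells lie within the tumour or in adjacent alveoli, where macrophages are strongly CD169 positive.

The quickest test needs no tumour. Stimulate PBMCs overnight with about 500 U/ml interferon alpha, put half through your digest, and stain both halves. Loss of monocyte CD169 after digestion implicates the enzymes, while weak staining in both points to the antibody or detection settings.

On Wednesday, compare the full panel with a minimal one containing viability dye, CD45, HLA-DR, CD206 and CD169, each with its own FMO, plus unstained cells. Better separation in the minimal panel indicates spread, whereas broad unstained cells indicate autofluorescence. Include adjacent lung as a positive control if available, and fix the strainer residue for histology to see whether the cells stayed behind. If recovery remains poor, quantify them by CD68 and CD169 co-staining on sections.

If staining stays dim after these checks and your clone is 7-239, the cells' own sialic acids may be partly masking CD169 from it. This is uncertain in tumour macrophages, so try the less affected clone 7D2 in a separate tube, or see whether neuraminidase (0.4 U/ml, one hour, 37 °C) raises 7-239 staining over a buffer control.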